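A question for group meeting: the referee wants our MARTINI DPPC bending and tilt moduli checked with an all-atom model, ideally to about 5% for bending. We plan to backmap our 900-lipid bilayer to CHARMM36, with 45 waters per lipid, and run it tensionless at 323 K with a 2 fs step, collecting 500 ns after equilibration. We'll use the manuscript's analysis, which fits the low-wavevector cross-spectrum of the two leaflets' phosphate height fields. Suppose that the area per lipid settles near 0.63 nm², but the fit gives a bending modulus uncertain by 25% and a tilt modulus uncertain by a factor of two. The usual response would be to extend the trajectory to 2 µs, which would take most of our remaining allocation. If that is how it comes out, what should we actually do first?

Let's first see what the extension would buy. If the error is statistical, four times the sampling takes 25% to about 12.5%, and reaching 5% needs about 12.5 µs. We would spend the allocation and still miss the target.

Could the membrane itself be at fault? DPPC at 323 K is close enough to its transition to ask, but 0.63 nm² is a fluid area, so substantial gel formation is unlikely. With 45 waters per lipid it is also fully hydrated. Independent phosphate protrusions would add false height fluctuations, but those average out of the cross-spectrum.

What remains is that phosphate heights move through both bending and tilt, giving a spectrum proportional to 1/(κq⁴) + 1/(κₜq²). Our box is about 17 nm wide, so the lowest wavevector is 0.37 nm⁻¹. With typical moduli, the two terms become equal near 0.6 nm⁻¹. We are therefore asking a handful of the slowest modes to separate comparable contributions, and softer bending with stiffer tilt fits almost as well as the reverse.

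Lipid orientations separate them. In the same elastic theory, the longitudinal spectrum of the head-to-tail directors is kT/(κq²), with no tilt term, while the transverse spectrum gives the tilt modulus alongside a twist term. These relations typically hold down to wavelengths of a few bilayer thicknesses or somewhat less, bringing in more modes that also decorrelate faster. Our saved coordinates already contain this information.

So we should hold the allocation and first fit the director spectra from the existing 500 ns, with errors from time blocks. We should run the same analysis on the MARTINI trajectory, so that a change of method isn't mistaken for a force field difference. I am fairly confident this will tighten both moduli substantially, though reaching 5% remains to be seen.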